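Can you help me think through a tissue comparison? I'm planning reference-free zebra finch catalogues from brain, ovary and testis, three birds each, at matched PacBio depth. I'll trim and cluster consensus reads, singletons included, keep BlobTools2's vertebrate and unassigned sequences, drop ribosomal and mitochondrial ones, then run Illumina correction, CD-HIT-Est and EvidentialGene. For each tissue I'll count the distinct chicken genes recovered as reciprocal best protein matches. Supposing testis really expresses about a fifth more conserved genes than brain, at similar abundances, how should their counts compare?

Keeping singletons and unassigned sequences could admit error-laden reads, fragments and contaminants, so raw catalogue sizes might mislead. The quantity counted here is much better protected. A sequence must encode a protein and be a chicken protein's reciprocal best match, and each chicken gene counts only once. Junk rarely qualifies, redundant variants add nothing, and a foreign homologue usually loses to the real finch transcript. With perhaps 10,000 genes recovered per tissue, as a rough figure, erasing the expected gap would take around 2,000 false matches confined to brain. That is implausible without gross contamination by another vertebrate.

Finite depth matters more to the size of the gap. At matched depth, spreading reads over a fifth more genes gives each about 17% fewer reads, so slightly more rare transcripts escape detection in testis. This narrows the difference but should not reverse it given similar abundances, and it fades as sampling approaches saturation. Retaining singletons helps here.

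Testis should therefore recover more distinct chicken genes than brain, approaching 1.2 times as many with good depth and somewhat less with shallow sampling. Subsampling reads and plotting recovered genes against depth will show how close each tissue is to its plateau.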